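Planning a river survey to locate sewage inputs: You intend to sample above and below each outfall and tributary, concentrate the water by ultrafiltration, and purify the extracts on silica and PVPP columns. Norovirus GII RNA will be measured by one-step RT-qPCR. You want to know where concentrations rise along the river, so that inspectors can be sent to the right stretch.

Late or missing signal can hide an input, even after column cleanup. BSA alone recovers about a cycle at best. T4 gene 32 protein (gp32) lowers norovirus Ct by several cycles in at least one untreated water concentrate, so make it your starting additive at 25 ng/µL.

Confirm it locally, as labs have not all had the same result. Add equal target RNA to your most troublesome extract and to clean water. On one plate, run triplicates of each in your usual mix with and without gp32, plus unspiked extract and no-template wells.

Then run a spiked-RNA control for every site, since gp32 does not guarantee that sites read alike. If the spike is more than about 2 cycles behind water, try diluting or repurifying and repeat it. If the spike is on time but virus seeded before extraction is late, investigate extraction loss.

Where the test plate shows restored detection or a Ct drop in the extract beyond replicate scatter, run all sites and standards with gp32. Without that improvement, leave it out and rework the lagging extracts before choosing a stretch to inspect.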